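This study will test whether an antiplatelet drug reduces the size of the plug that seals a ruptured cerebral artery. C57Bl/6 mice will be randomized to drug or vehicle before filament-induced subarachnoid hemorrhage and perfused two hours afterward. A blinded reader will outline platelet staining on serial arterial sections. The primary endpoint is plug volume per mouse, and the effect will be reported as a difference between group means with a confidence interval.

**Rationale.** Plug volume will be measured only at a confirmed tear. In this strain, perforation usually appears to occur near the sharp bend of the proximal intracranial internal carotid. Conventional bifurcation blocks would probably miss most plugs, producing false zeros that could hide a drug effect.

**Pilot.** Because supporting evidence is limited and sites vary, exits will first be mapped in freshly euthanized mice of the study strain. The study filament will be advanced about 2 mm beyond resistance, left in position, exposed and traced from the carotid canal.

**Collection.** The artery will be cut under direct vision, flush with the canal's inner opening. Specimens will continue through the bifurcation to a middle cerebral stump and the proximal anterior cerebral artery.

**Measurement.** Sectioning will proceed from the proximal end to a breach bounded by intact vessel. Volume will equal summed plug area multiplied by section spacing.

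**Unlocated tears.** Absent or truncated breaches will prompt examination of the skull-base stump, with decalcification of bone and artery considered if this recurs. Unresolved cases will be reported by group as missing, never as zero.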